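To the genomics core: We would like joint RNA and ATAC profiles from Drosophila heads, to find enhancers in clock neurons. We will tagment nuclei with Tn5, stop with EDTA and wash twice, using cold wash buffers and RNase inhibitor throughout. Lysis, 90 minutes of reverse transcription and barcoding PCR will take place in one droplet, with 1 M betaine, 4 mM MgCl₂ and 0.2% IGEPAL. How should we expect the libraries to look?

Most people would worry first about RNA decay during handling, but your cold washes and inhibitor already address that. I am more interested in the hour and a half that the sample spends with remnants of an earlier treatment. A molecular pattern can keep shifting for as long as its components remain free to react or move. Even in plasma at −80°C, apolipoprotein F leaves its lipoprotein carrier over months, producing a separation peak that the fresh sample never had.

Your pattern is the set of Tn5 cuts made in intact chromatin, and the late arrivals would be fragments generated after lysis. In mouse fibroblasts, 4 mM MgCl₂ gives better RNA recovery than 2 mM but a poorer fraction of ATAC reads in peaks (FRiP), apparently because Tn5 and free adapters survive the cleanup. I suspect that fly nuclei will behave similarly, leaving enhancers from scarce neurons hard to distinguish from background.

We can settle this with one preparation. Alongside plain 2 and 4 mM mixes, we would run 4 mM with 1 µM unamplifiable decoy DNA, with 0.5 µM 3′-blocked adapter-complementary oligonucleotide, and with both. These are droplet concentrations, supplied through the master mix. Adopt the combination if, at matched depth, it brings FRiP near the 2 mM figure and preserves RNA molecules per nucleus.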